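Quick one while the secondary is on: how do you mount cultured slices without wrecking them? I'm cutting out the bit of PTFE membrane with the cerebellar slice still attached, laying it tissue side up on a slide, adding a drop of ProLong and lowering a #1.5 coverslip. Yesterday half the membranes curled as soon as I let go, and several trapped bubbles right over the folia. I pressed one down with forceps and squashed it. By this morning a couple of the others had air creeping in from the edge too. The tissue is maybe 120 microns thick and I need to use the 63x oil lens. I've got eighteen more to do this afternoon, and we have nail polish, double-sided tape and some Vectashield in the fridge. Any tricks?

Use your double-sided tape as a spacer, so the coverslip holds the membrane flat without crushing the tissue. A layer is usually 60 to 100 microns, so try two on one slice first. The coverslip should just touch the tissue, because a 63x oil lens has little working distance to spare.

- Keep the membranes in PBS until needed, and cut with a fresh blade, leaving a 2 to 3 mm margin to handle.
- Lay each tissue side up on a thin smear of ProLong between two tape strips, which helps it cling flat. If it still curls, nick the margin or catch its edges under the tape.
- Wick off the PBS and add enough room-temperature ProLong to fill the gap, about 50 to 80 microliters. Drag bubbles away with a pipette tip.
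- Wet the coverslip with mountant, lower it from one edge and press only over the tape.

The creeping air is probably ProLong shrinking as it cures. Leave slides flat and dark for 24 to 48 hours, topping up the edges before sealing with nail polish. Non-setting Vectashield avoids shrinkage and can be sealed immediately, but can dim Alexa 647. Use one mountant throughout a comparison.

Yesterday's bubbly ones can usually be remounted after soaking the coverslips off in warm PBS.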